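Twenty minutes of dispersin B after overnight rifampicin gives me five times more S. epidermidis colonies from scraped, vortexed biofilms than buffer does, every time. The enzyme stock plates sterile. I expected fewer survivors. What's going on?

Dispersin B is almost certainly breaking up clumps, so you are counting the same survivors more efficiently. It cleaves PNAG, the polysaccharide holding many S. epidermidis biofilms together. Scraping and vortexing leave aggregates that each give one colony, however many live cells they contain. Twenty minutes is far too short for fivefold growth, and the enzyme is not itself bactericidal.

The quickest check is to scrape a rifampicin-treated biofilm first, split the suspension, and add enzyme to one half and buffer to the other. Plate both and look under phase contrast. More colonies with fewer clumps confirms disaggregation. If the difference disappears, the enzyme was probably releasing cells that scraping left behind, which crystal violet staining of the scraped surface should help show.

Either way, your buffer counts underestimate survival. Give every arm, including untreated controls, the same final dispersin B digestion, then about five minutes of bath sonication and a vortex. If clumps persist, try a short proteinase K step afterwards, checking viability on planktonic cells.

To test whether the enzyme helps rifampicin, add it before or during the antibiotic, with enzyme-only and antibiotic-only arms. Count both attached and released cells, washing away the drug before plating. Plate some on rifampicin agar too, since resistant mutants arise readily and can take over overnight.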